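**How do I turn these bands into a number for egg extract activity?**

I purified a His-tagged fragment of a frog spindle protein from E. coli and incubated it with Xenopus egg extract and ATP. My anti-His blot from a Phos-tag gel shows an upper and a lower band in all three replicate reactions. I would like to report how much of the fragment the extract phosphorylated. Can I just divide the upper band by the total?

**Best answer**

You first need that same ratio for a complete reaction stopped at time zero. E. coli can phosphorylate a recombinant protein, even one with no kinase domain, so your calculation could credit the eggs with phosphate that the bacteria attached. How often this happens is poorly documented, but your prep is easy to test.

Run it alone, with and without alkaline phosphatase treatment, on Phos-tag and ordinary gels. An upper band that appears only with Phos-tag and fades with treatment means it arrived phosphorylated. In that case:

1. Treat the batch with phosphatase until that band stops shrinking. Skip treatment if your kinase needs a priming phosphate.
2. Repurify on Ni-NTA, since leftover phosphatase would undo the extract's work. The phosphatase must therefore have no His tag.
3. Dialyze into kinase buffer free of phosphate and EDTA, then recheck the shift.

Now repeat the assay from one batch, including time-zero and no-extract lanes. Calculate f = upper/(upper + lower) and report f(end) − f(zero). Subtract even after treatment, because some phosphate may survive it.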